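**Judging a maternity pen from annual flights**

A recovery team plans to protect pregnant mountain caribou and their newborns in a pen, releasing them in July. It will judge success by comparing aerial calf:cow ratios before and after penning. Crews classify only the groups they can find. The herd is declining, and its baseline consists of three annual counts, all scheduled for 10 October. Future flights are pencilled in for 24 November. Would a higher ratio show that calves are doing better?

**Problem.** The 45-day shift coincides with the start of penning. It is tempting to call the later flight conservative, since autumn brings deaths and no births. Yet Newfoundland woodland caribou ratios during population growth are about 10 calves per 100 cows higher per month of delay, on average across herds and years. If mothers return to visible groups later than other cows, early flights would miss a disproportionate share of calves. The effect is weak or absent in Newfoundland's decline, but declining mountain herds need not follow suit.

**Procedure.**

1. Rebook for 10 October if at all possible. This matters most, because it removes the date gap.

2. Where local counts span a range of dates, regress ratio on day of year, herd and a linear year trend, separately for growth and decline. Multiply both 95% confidence limits of the slope by the gap, regardless of significance. Three counts sharing one date cannot supply this slope.

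3. Lacking a slope, try two rough suppositions, in which 60 days adds either 3 or about 20 calves per 100 cows. Over 45 days, these become about 2 and 15. The real effect in this herd could lie outside them.

4. To display the counts on a common date, calculate observed ratio − daily slope × (survey day − reference day). Use a sampled date, here 10 October, as the reference. One adjusted value may be no more accurate than the raw count, so show the result under both limits or both suppositions.

5. Include sampling error from the baseline and the new flights. A gain of 10, for instance, would vanish under the larger allowance even before this step.

**Decision.** Move the flights to October. If November is unavoidable, report improvement as unestablished unless it exceeds about 15 calves per 100 cows plus sampling error, and confirm it with an October count before expanding the pen.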